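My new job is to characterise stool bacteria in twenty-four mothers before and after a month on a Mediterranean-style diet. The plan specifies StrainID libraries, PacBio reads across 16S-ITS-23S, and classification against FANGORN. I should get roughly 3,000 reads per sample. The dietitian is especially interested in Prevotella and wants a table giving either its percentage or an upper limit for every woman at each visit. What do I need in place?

The upper limits need the most thought. I would normally write 3/3,000, or 0.1%, beside each zero. But a major community member can be wholly absent from these profiles, even when the same workflow finds it in other samples. Seeing Prevotella in some women therefore won't protect me. The evidence is only an unreplicated observation, and other labs' experience is mixed, so I need to see what happens at my bench.

I'll get a mock community with Prevotella in it and carry duplicates through every stage. I'll align both raw and filtered reads against its known sequences and look through whatever goes unassigned. If Prevotella disappears during processing, I'll mend the pipeline and rerun. If it never reaches the raw reads, I'll need a separate assay that does find it in the mock.

Important zeros will also get short-read V3–V4 sequencing on bead-beaten DNA, with blanks.

I'll enter 0.1%, for the strains covered, only if both mocks show all members at about the right levels. Otherwise the cell will say "not detected by this workflow" until targeted qPCR gives me a number.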